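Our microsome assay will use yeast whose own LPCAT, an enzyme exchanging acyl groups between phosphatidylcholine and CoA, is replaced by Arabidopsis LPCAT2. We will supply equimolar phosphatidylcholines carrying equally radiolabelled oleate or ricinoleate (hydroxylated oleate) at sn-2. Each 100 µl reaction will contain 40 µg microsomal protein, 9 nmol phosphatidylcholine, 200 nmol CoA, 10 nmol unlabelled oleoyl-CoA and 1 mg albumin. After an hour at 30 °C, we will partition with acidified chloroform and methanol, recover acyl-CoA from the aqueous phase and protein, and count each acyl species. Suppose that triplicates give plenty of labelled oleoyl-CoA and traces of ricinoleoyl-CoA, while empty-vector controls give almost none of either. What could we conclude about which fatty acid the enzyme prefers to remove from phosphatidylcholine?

What gets counted is the label still present as acyl-CoA after an hour. That equals the amount removed from phosphatidylcholine, minus whatever was subsequently consumed or lost in extraction. Reading it as preference assumes that both products survive about equally well.

Extraction seems an unlikely culprit. The CoA group keeps both species out of chloroform, a hydroxyl only makes ricinoleoyl-CoA more polar, and the protein-bound material is recovered too. Unequal delivery of the two lipids is possible, but the more polar one should transfer into microsomes at least as readily, so I doubt that explains mere traces.

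Could the enzyme put ricinoleate straight back? The forward reaction is favoured, but each removal creates just one lysophosphatidylcholine, and 10 nmol of unlabelled oleoyl-CoA competes for it. That should trap much of either label in the CoA pool, especially while ricinoleoyl-CoA is scarce.

Destruction is harder to dismiss. Yeast microsomes contain thioesterase activity and other acyltransferases. Labelled oleoyl-CoA joins a large unlabelled pool, so an enzyme saturated with that species would consume only a small fraction of its label, while any activity favouring ricinoleoyl-CoA would meet no comparable cushion. The milligram of albumin, about 15 nmol, also shelters acyl-CoA by binding its chain, and probably holds a hydroxylated chain less tightly. Ricinoleate could thus be removed rapidly, hydrolysed, and sent into the uncounted chloroform phase as free acid. The empty vector cannot exclude this, because it makes almost no labelled acyl-CoA to destroy. It shows only that the signal depends on LPCAT2.

I would conclude that LPCAT2 transfers oleate to CoA, but that its preference remains undetermined and could even favour ricinoleate. I am confident about that ambiguity, though unsure how much selective loss occurs. Before claiming a preference, I would separate and count the chloroform phase, comparing each label's loss from phosphatidylcholine and appearance in other lipids against empty vector. Extra free ricinoleate with LPCAT2 would indicate removal that the acyl-CoA count had missed.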